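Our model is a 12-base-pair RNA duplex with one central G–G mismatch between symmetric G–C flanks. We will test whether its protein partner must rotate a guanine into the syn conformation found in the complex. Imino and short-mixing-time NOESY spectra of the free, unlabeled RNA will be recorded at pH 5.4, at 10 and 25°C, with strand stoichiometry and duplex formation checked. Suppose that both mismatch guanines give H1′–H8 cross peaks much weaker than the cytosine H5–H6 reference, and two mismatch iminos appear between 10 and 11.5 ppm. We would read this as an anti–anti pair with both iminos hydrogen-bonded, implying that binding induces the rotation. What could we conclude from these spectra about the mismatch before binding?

Let's start with what sets that cross peak. A syn guanine has H1′ about 2.5 Å from H8, close to the cytosine H5–H6 distance. In anti it's about 3.7 Å, giving roughly a tenth of the intensity. Short mixing limits spin diffusion, and you've checked the duplex, so a fixed syn guanine should stand out.

But would it stay fixed? With symmetric flanks, syn–anti and anti–syn should have similar energies, and the guanines could trade roles. If they swap slowly, we should still find strong syn peaks, though divided between states. If they swap quickly, each gives about half the reference intensity, already weaker but distinguishable from anti by integration. In between, each H8 moves between two chemical shifts at a rate that broadens it, and the cross peak can sink toward the noise. Both guanines could then look weak even though every molecule contains a syn base. Two temperatures help, but 10 and 25°C could both fall within that broadened range.

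Do the iminos settle it? Shifts of 10 to 11.5 ppm fit iminos bonded to carbonyls, but also unpaired ones sheltered from water, particularly at pH 5.4, where solvent exchange is slow. A syn–anti pair could supply both peaks. And iminos have their own shift differences between states, so they can remain visible while H8 signals fade.

That leaves us needing to know why the cross peaks are weak. I'd examine both assigned H8 resonances, and their H1′ partners, in the spectra you're already collecting. Sharp, full-intensity signals at both temperatures with normal sequential NOEs would favor anti–anti, whereas broad or missing signals would point to exchange.

From the stated observations alone, I'd conclude that the mismatch has two somewhat protected iminos and an unresolved conformation. An interconverting syn–anti pair remains quite plausible, so you can't yet say that binding induces the rotation.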